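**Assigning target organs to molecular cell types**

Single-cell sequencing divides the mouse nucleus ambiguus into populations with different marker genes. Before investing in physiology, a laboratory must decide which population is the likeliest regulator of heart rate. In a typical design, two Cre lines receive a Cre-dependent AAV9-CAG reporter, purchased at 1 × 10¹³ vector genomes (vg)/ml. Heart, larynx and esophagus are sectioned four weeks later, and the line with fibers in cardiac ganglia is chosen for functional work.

The choice depends on both lines reaching collection in good health. Full-strength virus seems to guard against missed projections, yet in the ventrolateral medulla it can produce sudden toxicity two to three weeks after surgery. Such illness can end the experiment, and it is no evidence that the targeted cells control the heart.

The stock is therefore diluted with nine volumes of cold sterile PBS, to 1 × 10¹² vg/ml. Three sites about 300 µm apart along the right nucleus each receive 50 nl, with five minutes allowed before withdrawal. The total dose is 1.5 × 10⁸ vg. Because support for this regimen is limited and preparations differ, each lot is first tested for four weeks, with daily observation of weight, breathing and activity and predetermined humane endpoints. Late deterioration calls for less virus.

Sensitivity comes from immunostaining for the reporter, alongside PGP9.5 to outline ganglia. An absent projection is credible only when identically dosed Chat-Cre mice show fibers in that organ. A cardiac projection is accepted only when ambiguus neurons are labeled and the dorsal motor nucleus of the vagus is not.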